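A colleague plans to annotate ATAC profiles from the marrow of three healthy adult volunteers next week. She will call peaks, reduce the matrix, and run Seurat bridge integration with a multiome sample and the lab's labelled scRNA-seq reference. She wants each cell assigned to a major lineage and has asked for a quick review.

Peaks are the routine input, but in healthy human marrow they yield more wrong lineage assignments than gene activity scores. Switching to partial least squares would leave the same gap.

She should retain Seurat and the multiome bridge, and count fragments by gene, typically over the body plus 2 kb upstream. Bridge and query need the same gene definitions and normalization. She can then rebuild the bridge's ATAC reduction from those scores, project her cells, and transfer the labels. I recommend going ahead with that one change of input.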